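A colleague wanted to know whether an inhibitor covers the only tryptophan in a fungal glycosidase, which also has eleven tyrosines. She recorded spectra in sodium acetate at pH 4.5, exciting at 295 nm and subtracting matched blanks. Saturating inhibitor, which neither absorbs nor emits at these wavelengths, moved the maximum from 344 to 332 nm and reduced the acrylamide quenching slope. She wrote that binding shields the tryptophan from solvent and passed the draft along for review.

**Review**

Her interpretation holds. The question to ask of a band near 344 nm is whether tryptophan produces all of it. Neutral tyrosine is essentially unexcited at 295 nm, but tyrosinate absorbs there and emits at 340-345 nm. Because some proteins lower a tyrosine's pKa from about 10.5 to 7-8, this matters in neutral or mildly alkaline buffers. There, one would first measure a variant lacking tryptophan and turn to 7-azatryptophan if the variant emitted.

These spectra were taken at pH 4.5. The ionized fraction is 1/(1 + 10^(pKa − pH)), so even a tyrosine with a pKa of 7 would be only about 0.3% ionized. Her eleven tyrosines are effectively all neutral, and they give her no reason to make another construct.

She should proceed with the standard analysis, fitting F₀/F = 1 + Ksv[Q] with and without inhibitor and reporting both constants beside the maxima. The blue shift and weaker quenching together support greater shielding in the complex, and the sentence can stay as written.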